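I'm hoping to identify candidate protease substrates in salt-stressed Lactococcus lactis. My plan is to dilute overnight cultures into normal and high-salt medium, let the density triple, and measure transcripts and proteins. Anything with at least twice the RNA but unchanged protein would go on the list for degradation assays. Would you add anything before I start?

Add a harvest after more than fivefold growth, and freeze both inocula. After a tripling, a third of the biomass is still starter material. Bacterial mRNA is replaced in minutes, whereas most proteins fade only through dilution. In anaerobic E. coli facing aromatic inhibitors, RNA and protein changes agree better, though imperfectly, after further growth, and it is worth checking whether Lactococcus does likewise. Measure one or two candidate proteins in both inocula. Send forward only candidates whose mismatch lasts and is too large for starting abundance, measurement compression or lag to explain.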